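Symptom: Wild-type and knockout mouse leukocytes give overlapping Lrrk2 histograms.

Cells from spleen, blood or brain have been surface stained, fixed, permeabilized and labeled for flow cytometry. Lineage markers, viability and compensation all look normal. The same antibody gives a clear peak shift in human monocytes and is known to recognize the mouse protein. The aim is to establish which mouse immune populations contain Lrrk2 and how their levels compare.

Likely cause: There is too little endogenous protein to resolve. Cultured mouse macrophages express about one-fifth as much as their human counterparts, so testing further clones may reproduce the overlap.

Remedy: Change the measurement animals.

1. Obtain BAC transgenics that overexpress unmutated mouse Lrrk2 from its own promoter (JAX 012466). Their macrophages reach near-human levels. Include knockouts in each run and a few nontransgenic littermates.

2. Surface stain, fix and permeabilize splenocytes. Titrate Alexa Fluor 647-conjugated c41-2 for the best transgenic versus knockout separation among live CD45-positive, CD11b-positive cells.

3. Read the controls. If transgenics separate from knockouts but littermates do not, native protein is below detection. If neither separates, troubleshoot staining before continuing.

4. For brain work, recruit monocytes, since healthy perfused brain has very few. One option is bilateral midbrain injection of 10 µg α-synuclein fibrils, with saline controls. At 72 hours, perfuse and digest the midbrain in 1 mg/mL collagenase IV and 20 µg/mL DNase I for 35 minutes at 37°C.

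5. Exclude Ly6G-positive neutrophils and divide CD11b-positive cells into CD45-low microglia and CD45-high infiltrates. Retain both Ly6C subsets, because Ly6C-negative infiltrates can be the brightest.

6. For each tissue and population, subtract the median of knockouts processed in parallel from the transgenic median.

7. Look for clear signal in both monocyte-enriched subsets and little or none in microglia and T cells. Compare infiltrates with blood from the same mouse.

Limits: Validation is limited to one flow antibody and few animals, so confirm separation in your own spleen samples. Report the data as overexpression, which may alter cell behavior. A flat wild-type histogram does not establish absence. If native levels are essential, immunoblot sorted or cultured cells. Amplified staining may help, but prove it against knockouts before committing a cohort. Human monocytes need no such workaround.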